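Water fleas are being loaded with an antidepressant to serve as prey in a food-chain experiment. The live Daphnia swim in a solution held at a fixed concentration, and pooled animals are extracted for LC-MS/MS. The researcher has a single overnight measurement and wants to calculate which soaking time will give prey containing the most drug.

Measure pools from five minutes through overnight, and choose the observed maximum. Body concentration follows dC/dt = ku × B − ke × C, with bath concentration B and uptake and elimination constants ku and ke. Fixed constants give a plateau at B × ku/ke. Living animals can change either constant, however, and once B × ku/ke drops below C, levels fall. In larval zebrafish, valproate may reach just a few percent of the bath, then decline threefold overnight. Evidence is inconsistent across laboratories and may not transfer to Daphnia, so check using standards sensitive enough for low uptake.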